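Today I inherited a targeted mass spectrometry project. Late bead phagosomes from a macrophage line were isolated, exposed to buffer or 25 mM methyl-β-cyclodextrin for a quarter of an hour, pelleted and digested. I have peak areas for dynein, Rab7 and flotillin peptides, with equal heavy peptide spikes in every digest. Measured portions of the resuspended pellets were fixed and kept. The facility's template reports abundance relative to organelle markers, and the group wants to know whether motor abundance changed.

The pelleting came after cholesterol extraction, so anything released from the membrane never reached the digest. That probably includes about half of both markers. Dynein can stay behind even as its recruiter, Rab7, departs, and the template would turn that into a twofold enrichment. Worse, Rab7 and flotillin would agree with each other and make the error convincing.

What I need most is the number of phagosomes in each digest. I'll get it from the saved portions, using optical density at 600 nm and a bead calibration curve. For each peptide, I'll calculate light area over heavy area, divide by beads digested, and then express treated relative to control. The spikes correct for instrument response, but they can't tell me how many organelles were recovered. I'll plot all three proteins separately, since retention isn't consistent across labs and I need to see ours.

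If dynein is flat, I still can't promise normal transport. Motors can remain attached yet scatter from their clusters, and digestion erases that information. I'll request confocal rim traces for patchiness and a motility assay on fresh material.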